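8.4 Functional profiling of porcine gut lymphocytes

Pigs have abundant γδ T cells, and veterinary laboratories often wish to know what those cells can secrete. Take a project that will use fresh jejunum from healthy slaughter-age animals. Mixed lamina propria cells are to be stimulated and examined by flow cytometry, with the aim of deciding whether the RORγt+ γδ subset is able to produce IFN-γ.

A blank after routine stimulation cannot decide this. The corresponding mouse intestinal cells make negligible IFN-γ with PMA/ionomycin alone but produce it after IL-23 priming, which outperforms IL-12 at the doses below. For pigs, IL-23 is a starting candidate.

Incubate parallel wells for 3 hours with medium, porcine IL-23 (40 ng/ml) or porcine IL-12 (20 ng/ml). Supplement each with PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin, and stain 3.5 hours later. Look for extra IFN-γ+IL-17A+ cells with IL-23, and make it the project's priming step if it reveals the most producers.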